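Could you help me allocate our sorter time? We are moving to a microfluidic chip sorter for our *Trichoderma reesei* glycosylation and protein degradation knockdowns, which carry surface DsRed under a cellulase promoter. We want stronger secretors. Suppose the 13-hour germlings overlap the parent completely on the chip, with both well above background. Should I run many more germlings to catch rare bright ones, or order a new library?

I would do neither yet. Such a library can resemble its parent as germlings despite containing hypersecretors, and any sorter detects only differences present when it samples. Grow the pool and a marker-matched parent on cellulose for 72 hours, digest the walls in osmotically stabilized buffer, and filter. The protoplasts can remain fluorescent and reveal a brighter subpopulation. Sorting these is workable, although it is not proven better than random picking. Book your time for that stage, regenerate the brightest, and accept only clones that outproduce the matched parent in flasks, since some bright ones won't.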